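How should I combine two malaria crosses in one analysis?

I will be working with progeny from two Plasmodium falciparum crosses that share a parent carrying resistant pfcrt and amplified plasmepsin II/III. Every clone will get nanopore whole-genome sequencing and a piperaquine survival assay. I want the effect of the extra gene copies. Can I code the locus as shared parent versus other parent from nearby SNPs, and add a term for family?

Keep the family term, but replace that code with measured copies. In either cross, a clone can have the shared parent's SNPs and as little as one plasmepsin copy, so even a joint scan can miss a real effect. Your nanopore data will do the job. Align to a reference containing one repeat unit, and take the ratio of depth over that unit to depth over its single-copy flanks for every assayed clone. Then model survival on copies plus family, separately for each pfcrt genotype, and use the copy coefficients and their confidence intervals as your answer.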